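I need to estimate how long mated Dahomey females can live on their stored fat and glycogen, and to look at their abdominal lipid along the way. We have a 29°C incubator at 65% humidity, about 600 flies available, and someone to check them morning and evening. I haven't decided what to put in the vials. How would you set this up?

Taking food away removes many things at once, and survival measures one of them only if the others don't become limiting first. The customary PBS agar falls short here: flies can die on it sooner than their stores require, so your estimate would be low. The reason is unresolved.

Use the holidic diet's mineral base. Per litre, autoclave 20 g agar in 850 mL water, cool to 60°C, and add 100 mL sterile buffer containing 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃. Add the calcium, magnesium, iron, zinc, copper and manganese salts, checking all amounts against the published formula, and make up to volume.

House 15 flies per vial, transfer on alternate days, and allow up to about ten days. Dissect through at least day seven, since the early rise in oenocyte lipid later reverses.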